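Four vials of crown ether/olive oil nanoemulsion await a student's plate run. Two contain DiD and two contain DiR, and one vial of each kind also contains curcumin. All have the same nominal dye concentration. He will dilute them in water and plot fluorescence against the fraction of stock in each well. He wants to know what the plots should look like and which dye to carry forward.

Begin with one droplet. Drug and dye dissolve poorly in both water and perfluorocarbon, so they gather in the oil and cosolvent. If that layer occupies a tenth of the sample, their local concentrations are about tenfold above nominal. Such crowding permits interactions that separated spectra cannot exclude. Curcumin does lower DiD fluorescence, while the closely related DiR stays essentially as bright. This difference is empirical, with narrow support and no established mechanism.

Now let the stock hold N droplets per well volume, each yielding signal b. At stock fraction x, the reading is approximately blank + Nbx. Water changes x but hardly changes droplet contents, so every plot can be linear, with slope Nb. The curcumin/DiD line should be shallower than its control, and the DiR lines should nearly coincide. The procedure follows from this.

First, slopes reveal the drug's effect only if everything else matches. Confirm identical oil, cosolvent and processing within each pair, and remake any mismatched vial.

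Second, resuspend to make N representative, and fix the gain to keep b comparable. Measure triplicates at x = 1, 1/2, 1/4, 1/8 and 1/16, using 644/665 nm for DiD and 750/780 nm for DiR.

Third, form R = (loaded − blank)/(drug-free − blank) at each x. Because Nx cancels, R measures relative droplet brightness.

Fourth, repeat with independent batches, since replicate wells omit preparation error. Carry forward the dye, probably DiR, whose R equals 1 within that variation. Without such a dye, calibrate the formulations individually.

Fifth, b can decline with warmth for either dye. After 72 hours at 37 °C, obtain percent loss from same-day readings as 100 × (1 − warmed/refrigerated).

Sixth, N can vary with depth as droplets sink. Measure top-layer size and fluorine NMR signal both before and after resuspension.

The result belongs to this composition. Redetermine R for another drug or carrier, and do not assume it holds within cells.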